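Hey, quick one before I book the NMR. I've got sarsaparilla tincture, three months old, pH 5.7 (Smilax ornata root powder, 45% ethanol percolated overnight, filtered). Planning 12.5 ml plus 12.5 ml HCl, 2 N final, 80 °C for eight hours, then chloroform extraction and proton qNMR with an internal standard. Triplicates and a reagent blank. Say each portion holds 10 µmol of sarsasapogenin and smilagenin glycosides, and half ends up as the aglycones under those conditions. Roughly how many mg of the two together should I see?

Sarsasapogenin and smilagenin are C-25 epimers, both C27H44O3 at about 416.6 g/mol, so their ratio doesn't affect the combined mass. Each glycoside gives one aglycone, however many sugars it carries. Half of 10 µmol is therefore 5 µmol, and 5 µmol × 416.6 µg/µmol comes to 2.08 mg.

I did wonder about free sapogenins already in the tincture, since they would go into the chloroform too and your reagent blank wouldn't reveal them. To shift the result by even 10%, though, you'd need about 0.5 µmol per portion, equivalent to one free molecule for every twenty glycosides. That seems unlikely. The root stores these compounds overwhelmingly as glycosides, and 45% ethanol extracts those much more readily than the greasy aglycones. Storage shouldn't have released much either. These linkages need hours in hot, strong acid to cleave, and pH 5.7 is roughly a million times less acidic than your hydrolysis mixture. Three months is only about 270 times longer than your reaction, and at a far lower temperature. That much ethanol also suppresses any glycosidases carried over from the root, so I wouldn't adjust the estimate.

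The released aglycones partition well into chloroform, so with a thorough extraction you should see roughly 2.1 mg of the two together per 12.5 ml portion of tincture.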